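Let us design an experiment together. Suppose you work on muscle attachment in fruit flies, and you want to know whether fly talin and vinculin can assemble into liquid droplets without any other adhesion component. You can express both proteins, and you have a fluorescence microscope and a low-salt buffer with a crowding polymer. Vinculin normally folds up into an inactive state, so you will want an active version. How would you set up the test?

The usual approach is to borrow one activating mutant from the literature, and its flaw is that the mutant may release only part of the inhibition. You could then see nothing and dismiss a pair that can condense.

We know this problem from human talin-2 and vinculin. Vinculin's head grips its tail through two contacts. In crowded, low-salt solution you get droplets when both are disrupted, but not when just one is. Wild type fails too, and so does the talin-binding D1 fragment, probably because it cannot link talin dimers into a network. The familiar N773A/E775A mutant targets only one contact, while adding K944Q, R945Q and K1061Q covers both.

For flies, treat this as a risk to check. Use an alignment and a structural model to locate the corresponding contacts. Make full-length vinculin with one disrupted and with both disrupted, and compare them at matched salt and two or three concentrations. Include wild type and a version of the two-contact mutant that cannot bind talin as negative controls. Run that whole panel before you decide whether the fly proteins condense.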